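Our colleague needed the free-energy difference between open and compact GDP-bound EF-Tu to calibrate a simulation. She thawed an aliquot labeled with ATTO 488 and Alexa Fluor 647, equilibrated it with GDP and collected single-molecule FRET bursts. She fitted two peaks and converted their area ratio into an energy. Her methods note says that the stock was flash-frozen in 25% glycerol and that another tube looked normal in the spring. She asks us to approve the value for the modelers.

Thawed aliquots of this labeled protein can contain an artifactual population at efficiencies of 0.9–1, which a two-peak fit may count as compact. Glycerol and flash-freezing do not reliably prevent it, and because it appears unpredictably, the spring tube says little about this one.

Her energy inherits any such error. She uses ΔG = −RT ln[p/(1 − p)], where p is the compact fraction, but with an artifactual fraction f she actually measures f + (1 − f)p. If both were 0.10, purely as an illustration, she would read 0.19. That roughly doubles the equilibrium constant and favors the compact state by nearly 2 kJ/mol too much.

The value should wait. She should label new protein, hold it unfrozen in the dark on ice, and promptly repeat the equilibrated GDP measurement, at least three times across two purifications. Her existing run is usable only if its share of doubly labeled molecules above 0.9 matches the fresh samples within their variation. Deleting that region would lose real compact molecules too. The artifact's typical size is unknown, so no standard correction can replace remeasuring.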